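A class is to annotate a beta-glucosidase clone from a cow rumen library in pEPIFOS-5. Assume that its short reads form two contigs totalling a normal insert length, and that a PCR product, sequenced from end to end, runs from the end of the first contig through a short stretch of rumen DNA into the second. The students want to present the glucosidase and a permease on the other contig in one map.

Question 1. When is it unsafe to combine two contigs from one fosmid?

It is unsafe when no sequence joins them. They can then be separate inserts on a circle with two full vector backbones, even if they add up to just over 30 kb. Their genes need not be neighbours or come from one organism, so long reads assembled with the vector retained are needed before linkage is claimed.

Question 2. Which detail decides the present case?

The sequenced PCR product decides it. It passes from one contig into the other through rumen DNA alone. Separate inserts would have a backbone at that position, and there is none. The normal total length would not have been sufficient evidence by itself.

Question 3. What should the class do next?

The class should take the ordinary single-insert reading, with no need for a long-read run. The students should fill the gap with the PCR sequence, annotate the joined insert, and draw the glucosidase and permease on the same map.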